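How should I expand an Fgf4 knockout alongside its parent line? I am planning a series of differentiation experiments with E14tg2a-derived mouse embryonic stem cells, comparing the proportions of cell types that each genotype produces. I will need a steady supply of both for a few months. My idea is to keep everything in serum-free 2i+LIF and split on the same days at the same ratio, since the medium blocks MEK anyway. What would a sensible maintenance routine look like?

Cells that cannot make FGF4 proliferate much more slowly when kept long term in serum-free 2i+LIF, even though MEK is already inhibited. A shared medium and split ratio can therefore leave you badly short of knockouts. This is bench experience with Fgf4-mutant subclones of E14tg2a carrying inducible GATA4-mCherry in a system using G418 selection, so watch your own counts if your setup differs. There is no firm figure for how soon or how far growth drops. The cause is unknown, and could be the missing FGF4 or the extra editing and subcloning.

1. Give the knockouts serum from the start, which is the most important change. Grow them on fibronectin in N2B27 with 1 µM PD0325901, 3 µM CHIR99021, 10 ng/ml LIF and 10% fetal bovine serum. This recipe works, though it has not been shown to beat alternatives.

2. Freeze vials at an early passage.

3. Count each line at every split and calculate F, the cells harvested divided by the cells seeded. Never split more thinly than 1:F, or the stock will shrink.

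4. To have N cells after k passages, seed at least N/F^k. If F were 4 and you wanted 16 million cells after two passages, you would need at least 1 million. This assumes that F holds steady and you replate everything, so allow extra for freezing and sampling.

5. Give the parental cells that will serve as controls the same serum history as the knockouts. The parental stock itself can stay serum-free.

6. Withdraw serum from both genotypes at least one day before each experiment. Its effects may outlast that interval, which is why the controls need matching exposure.

Set up the knockouts in serum-supplemented 2i+LIF on the day you thaw them, and let their counts set the splitting schedule.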